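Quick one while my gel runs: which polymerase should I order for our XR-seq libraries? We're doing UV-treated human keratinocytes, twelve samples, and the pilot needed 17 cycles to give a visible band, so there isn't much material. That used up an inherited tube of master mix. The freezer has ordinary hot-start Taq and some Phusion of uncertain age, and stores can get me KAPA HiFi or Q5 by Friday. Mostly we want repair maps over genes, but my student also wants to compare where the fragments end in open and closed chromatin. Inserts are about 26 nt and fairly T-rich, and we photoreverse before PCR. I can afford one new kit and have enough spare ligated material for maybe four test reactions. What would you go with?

I'd order KAPA HiFi HotStart ReadyMix. It amplifies scarce, AT-rich libraries evenly, which matters because composition bias could masquerade as a chromatin difference. Q5 is a good second choice if it's much cheaper. Skip the Taq and old Phusion.

Use three test reactions for 13, 15 and 17 cycles with equal input, save the fourth for confirmation, and add a water control. Start with 98 °C for 20 seconds, 60 °C for 15 and 72 °C for 15, adjusting annealing for your primers. Take the fewest cycles giving a visible band, keep that constant across samples, and PAGE-purify away from adapter dimer.

If yield is poor, repeat photoreversal on that fourth aliquot, since leftover lesions stall proofreading enzymes. Your student should also compare sequence-matched sites, because ligation bias affects the ends whichever polymerase you buy. KAPA can also misprime on insert bases matching the 3′ adapter's start (usually TGG), which trimming then removes. If that triplet is enriched just past aligned 3′ ends, drop reads followed by it before comparing ends.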